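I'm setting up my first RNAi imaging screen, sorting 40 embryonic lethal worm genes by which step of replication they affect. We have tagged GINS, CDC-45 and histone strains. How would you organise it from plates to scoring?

I'd film all 40 in the histone strain first, then take those with replication-like defects into the GINS and CDC-45 strains. Run six to eight genes per batch, with coded plates and empty vector, cdt-1 (licensing), cdc-45 (helicase assembly) and div-1 or rnr-1 (synthesis) controls, plus mcm-10 deletion worms (delayed activation) if available.

Sequence the clones, seed HT115 cultures on NGM with 1 mM IPTG and 25 µg/ml carbenicillin, and induce overnight at room temperature. Feed L4s for 24 to 48 hours at 20°C, shortening this if they go sterile. Keep a plate for hatching counts, so you can recognise failed RNAi and inject dsRNA instead.

Dissect onto 2% agarose pads and film five embryos per gene through two divisions, every 10 to 20 seconds at fixed temperature and exposure. Repeat hits on another day to reach at least ten.

Score cycle length and bridges. For hits, film the female pronucleus from the end of meiosis II, when initiation defects prolong condensation, and score CDC-45 and GINS on those chromosomes. Loss of both suggests licensing or assembly, CDC-45 without GINS suggests GINS recruitment, and both persisting with delayed decondensation suggests activation. Normal recruitment and decondensation with a long cycle suggests a synthesis defect. You'll need tagged MCM to separate licensing from assembly. Don't substitute mitotic GINS under npl-4 RNAi, since assembly and activation defects can both remove that signal.

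Don't discard genes just because their cycle timing is normal, as embryos with very few forks can escape the checkpoint delay. If the colours allow, start crossing the histone marker into both other strains now.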